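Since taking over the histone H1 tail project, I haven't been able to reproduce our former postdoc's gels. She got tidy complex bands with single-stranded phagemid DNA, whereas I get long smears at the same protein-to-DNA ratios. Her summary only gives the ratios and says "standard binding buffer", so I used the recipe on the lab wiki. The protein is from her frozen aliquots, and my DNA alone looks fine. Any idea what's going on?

My best bet is that your buffer or absolute concentrations differ from hers. H1 tails bind largely electrostatically, so too much salt can weaken complexes or encourage them to clump, while very little can trap uneven ones. Magnesium folds single-stranded DNA and can push aggregation either way, depending on the protein.

Take one ratio that worked for her and try 10 mM Tris pH 7.5, 0.1 mM EDTA and 5% glycerol with 10, 50, 100 and 150 mM NaCl, with and without 1 mM magnesium, alongside the wiki buffer. Incubate for 20 to 30 minutes, then spin half of each reaction at full speed for ten minutes and run the supernatant beside the unspun half. A smear that disappears on spinning or hangs from the well means aggregation. One that survives and trails towards free DNA suggests dissociation or uneven loading.

Test concentration on the same gel. At an identical ratio, a basic protein can compact individual DNA circles when dilute but bridge them into smeary aggregates when concentrated. Dilute both partners together in threefold steps to about 1 ng/µl DNA and stain with SYBR Gold, or try more concentrated reactions for dissociation. Check whether she meant mass, charge or molar ratios, and whether per nucleotide or per molecule. Dilute the protein in low-binding tubes and add it last with immediate mixing, since a concentrated drop can precipitate DNA locally.

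Her gel conditions may also have differed. Try 0.7% agarose in 0.5× TBE, run cold at about 4 V/cm, and stain afterwards. Check your loading dye too, because many contain SDS, which disrupts complexes. Glycerol alone is enough.

If none of that helps, run an aliquot on a Tricine gel, as H1 tails are easily proteolysed, and make fresh protein if it is clipped. If any signal runs below free DNA, treat a reaction with SDS and proteinase K. Failure to recover the original band points to nuclease, which magnesium in your buffer could have activated. Recovery suggests compact complexes, which can outrun free DNA, though H1 tails may not form them.

It's also worth messaging her or finding the notebook entry matching a good gel's file date. Look specifically for her DNA concentration and for glutaraldehyde fixation, which sharpens histone complexes and is easily left out of a summary.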